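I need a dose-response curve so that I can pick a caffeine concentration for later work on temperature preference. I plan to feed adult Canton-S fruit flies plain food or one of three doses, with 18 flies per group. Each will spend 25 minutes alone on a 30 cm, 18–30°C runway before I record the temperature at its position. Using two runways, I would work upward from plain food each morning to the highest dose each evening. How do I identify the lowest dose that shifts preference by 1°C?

Your schedule could produce a rising curve without any drug effect, because Canton-S flies seek more warmth as the day wears on. Put every dose, in shuffled order, into one daily two-hour period, and stagger feeding so that exposure and time since feeding match.

Shorter trials would make this easier. Undrugged Canton-S adults, run singly on a 30 cm gradient, average about the same at three minutes as at 10–20, but caffeine-fed flies could behave differently.

First take about 12 controls and 12 top-dose flies, vary their release points, and read each at 3, 10 and 20 minutes, always within that daily period. If individual values and the group difference change little relative to 1°C, use three minutes, which accommodates 24–30 flies per runway daily. If values drift, wait for the plateau. If flies keep roaming, average several readings.

Collect all doses with the chosen timing, subtract the same-day control mean, and plot the shifts with confidence intervals. Choose the lowest dose whose shift reaches 1°C and is distinguishable from zero.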